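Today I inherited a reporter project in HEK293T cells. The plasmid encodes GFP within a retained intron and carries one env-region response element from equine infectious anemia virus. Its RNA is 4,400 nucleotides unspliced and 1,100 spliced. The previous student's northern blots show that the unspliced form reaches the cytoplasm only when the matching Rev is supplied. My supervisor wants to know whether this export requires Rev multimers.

The choice of mutant matters most. Plain L95D is tempting because it disrupts self-association, but it also disrupts nuclear localization, despite lying far from the known nuclear localization signal (NLS). It is essentially dead even on RNAs that tolerate poor multimerization, so I would conclude "required" whatever the truth was.

1. I will locate the residues in our strain by alignment and make E109K. It localizes normally, allowing cleaner attribution of a defect on a long RNA. It must be lysine, since arginine does less and alanine leaves activity intact. Its remaining self-association could conceal dependence, so I will also make L95D with an SV40 NLS just before the stop codon. That version has a severe assembly defect but only partly restored localization, making small losses ambiguous. If money allows, wild type gets the same fusion.

2. I will count the retained intron, so the relevant length is 4,400 nucleotides. Dependence tends to rise with length, which makes a defect plausible, but the scale varies with the response element.

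3. I will check localization by immunofluorescence and self-association by co-immunoprecipitating differently tagged copies. Each mutant should remain active on a short Rev-dependent transcript and falter on a long one. Failure on both would suggest a generally broken protein.

4. I will measure unspliced RNA in cytoplasmic, nuclear and total samples across Rev doses, with wild-type and no-Rev controls for every transcript. Unexported RNA probably decays, so a cytoplasmic-to-nuclear ratio could understate the damage. I am looking for a deficit clearly beyond that of the short control.

5. If we pursue length, I will extend the reporter while preserving its protein product and single functional response element.

My write-up must stay specific to this RNA. The approach rests on two mutants, mostly overexpressed, and length has not been disentangled from the number of inhibitory elements. Even normal export would not prove that Rev works as a monomer.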